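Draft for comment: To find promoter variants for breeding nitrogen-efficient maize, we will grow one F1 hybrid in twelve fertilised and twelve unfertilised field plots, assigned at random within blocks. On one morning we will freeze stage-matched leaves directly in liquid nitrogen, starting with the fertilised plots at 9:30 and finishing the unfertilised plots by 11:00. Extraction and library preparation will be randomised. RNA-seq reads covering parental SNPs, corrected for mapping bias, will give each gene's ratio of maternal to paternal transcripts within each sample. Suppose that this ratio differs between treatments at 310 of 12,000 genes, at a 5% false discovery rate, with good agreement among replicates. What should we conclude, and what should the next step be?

The attraction here is that both alleles sit in the same nuclei and go through the same tube, so anything that scales them equally cancels. Mapping bias is corrected and should be similar across treatments anyway. Plots and libraries are randomised, the leaves are stage-matched, and immediate freezing rules out much change after cutting. I can't see those producing 310 hits.

Harvest order wasn't randomised, though. Fertilised plots came first, so treatment travels with time of day. Can we rely on the internal ratio to absorb ninety minutes? Only if both alleles respond to the passing morning in the same proportion. Many maize leaf transcripts change quickly with the clock, light and temperature, and parental alleles can differ in the timing or strength of those responses. If one allele is already falling while the other holds steady, their ratio moves without any nitrogen effect. Regulatory differences between alleles are exactly what this screen selects for.

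Replicate agreement doesn't rescue us, because every unfertilised plot shares the later harvest. Nor does the false discovery rate, since a ratio that shifts with time is a real statistical difference. Nitrogen may well explain many of the hits, but timing could plausibly affect a few percent of genes, and that is the size of our list. We could look for drift within each group, yet those short windows give little power, and a change in sunlight between groups would escape us. Dropping known clock genes would miss other morning responses and discard real nitrogen targets.

I'm fairly sure, then, that most of the 310 have condition-dependent allelic expression, but we can't yet say which respond to nitrogen, or that the responsible variants lie in promoters.

Since this is still a draft, let's harvest block by block, taking each fertilised and unfertilised pair together in random order. If the leaves are already collected, the next step is to resample that way and retest the candidates' allelic ratios. Only genes whose shift persists should go forward to promoter work.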